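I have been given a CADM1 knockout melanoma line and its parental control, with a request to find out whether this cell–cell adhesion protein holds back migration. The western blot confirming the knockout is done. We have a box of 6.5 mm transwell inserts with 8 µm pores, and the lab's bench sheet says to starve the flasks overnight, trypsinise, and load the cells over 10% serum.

What state will the parental cells be in when they first sense serum? If CADM1 restrains them through contacts with neighbours, trypsin will just have removed that restraint. They could cross as readily as the knockout, and I would wrongly conclude that the protein does nothing.

So I will move the starvation onto the insert. I'll wash the detached cells, resuspend them without serum, insulin or IGF1, and seed 40,000 per insert so that they touch. Sparse cells would lack junctions however long I waited. They get 12 hours with serum-free medium on both sides, 150 µL above and 600 µL below. Then I'll lift each insert gently into 10% serum, leaving the top serum-free, and fix about 6 hours later, or 10–24 if the line is slow. The readout is knockout count divided by parental count from the same run.

I can't assume this line builds junctions when starved. Spare inserts fixed at transfer will show whether α-catenin has reached the cell borders and whether anything crossed early. Without visible control junctions, I won't trust a negative.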